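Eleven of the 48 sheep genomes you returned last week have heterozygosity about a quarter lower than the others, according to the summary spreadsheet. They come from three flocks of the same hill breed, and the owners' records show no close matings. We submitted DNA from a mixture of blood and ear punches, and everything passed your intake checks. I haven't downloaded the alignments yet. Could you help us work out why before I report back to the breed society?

My first suspect is lower sequencing depth in those eleven, because thin coverage makes heterozygous sites look homozygous. Intake checks don't guarantee final coverage. Plot heterozygosity against mean depth from the spreadsheet, marking tissue and flock, which needs no alignments.

- If the eleven have the lowest depth, especially below 10 to 15X, missed calls are likely. We can test this by downsampling a few well-covered animals to match. The fix is extra sequencing, or estimation from genotype likelihoods with ANGSD.
- If they are mostly ear punches, degraded DNA may have given more duplicates or patchier coverage. Compare animals at sites well covered in all of them, and remake poor libraries, ideally from blood.
- If coverage is comparable, and particularly if they share a flock or sire, the difference may be real. Pedigrees miss mistaken paternity and older shared ancestry.

If the plot is inconclusive, send us the eleven IDs and your tissue and flock list so we can check runs of homozygosity. Inbreeding leaves long homozygous stretches with normal heterozygosity between them, whereas low depth reduces it throughout.

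For now, I'd tell the society the figures are provisional. A true reduction of a quarter is what you'd expect in offspring of a full-sibling mating, so it needs confirming before any flock is named.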